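It is easy to read three agreeing tests of gene flow as three confirmations. But tests on small sets of species, with one sequence each, can all support a weak exchange that disappears when more species are included. Poorly estimated population sizes are one possible reason, and neither verdict is necessarily right.

Vaccine comparisons invite a similar mistake. Stored rabbit antibodies can give the same potency on retesting, while new rabbits given the identical vaccine yield a value two or three times different. The cause is unknown, and retesting the old samples cannot reveal the gap.

In each case, the agreeing results share a condition that helps to determine the answer.

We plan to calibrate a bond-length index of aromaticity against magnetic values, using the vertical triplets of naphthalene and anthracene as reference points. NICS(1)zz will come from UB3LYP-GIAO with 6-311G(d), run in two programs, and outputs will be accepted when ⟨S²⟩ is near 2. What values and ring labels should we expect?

The two programs share a functional, as the retests share their rabbits. Expect them to agree closely and to call every ring antiaromatic, with anthracene's outer rings a little above +10 ppm.

It is a particular, unexplained fact that UB3LYP places these triplets about 10–30 ppm above full π-space CASSCF, even with negligible spin contamination. Those outer rings are nonaromatic by CASSCF, so our calibration would misplace its zero. Unlike fresh animals, fresh runs won't vary the shared condition. We must change the method.

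1. Obtain the reference values by state-optimised CASSCF-GIAO, with all ten or fourteen π electrons and orbitals active.
2. Use the orbital contribution alone, treating values within a few ppm of zero as nonaromatic.
3. If CASSCF is out of reach, add UHF-GIAO at the same geometry and basis. It usually errs the other way, although the pair is not a strict bound.
4. Keep agreed labels, and list modest values that straddle zero as probably nonaromatic.
5. Do not repair the calibration with a fixed offset, since the discrepancy differs between the molecules.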